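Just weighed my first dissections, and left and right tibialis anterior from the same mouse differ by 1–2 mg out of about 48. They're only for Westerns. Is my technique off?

No, your technique sounds fine. A gap of 1 to 2 mg is only about 2 to 4%, which is normal between legs and good for first dissections. It won't affect your Westerns, because you'll load equal amounts of protein.

Speed and consistency matter more than matching weights, so keep to a simple routine:

1. Peel off the fascia, cut the distal tendon, and lift the muscle toward the knee, leaving the EDL behind.
2. Cut close to the origin at the same point each time, since that is where a little muscle is most easily missed.
3. Blot briefly, weigh and freeze in liquid nitrogen within a minute or two, particularly if you're probing phosphoproteins. Finish one leg before starting the other, and have labeled tubes ready.
4. Store at -80 °C, and homogenize the whole muscle or powder it frozen before dividing it, because the deep and superficial regions differ in fiber type.

I'd only revisit the dissection if the sides regularly differed by more than about 10%, or the same side was always heavier. An accidentally included EDL adds roughly 10 mg, so you would notice that.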